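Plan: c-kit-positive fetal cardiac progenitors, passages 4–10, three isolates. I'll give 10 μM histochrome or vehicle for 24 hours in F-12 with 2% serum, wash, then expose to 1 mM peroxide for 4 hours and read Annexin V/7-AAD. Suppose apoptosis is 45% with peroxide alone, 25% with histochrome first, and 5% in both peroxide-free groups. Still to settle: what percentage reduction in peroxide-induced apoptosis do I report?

Annexin V binds phosphatidylserine exposed on dying cells, and 7-AAD enters once the membrane fails. The readout includes cells that would have died anyway from culture and harvesting, so peroxide-induced apoptosis is the excess over the matching peroxide-free group. Both baselines are 5%, which also shows that histochrome alone does not change apoptosis at this dose.

Peroxide adds 45 − 5 = 40 percentage points after vehicle and 25 − 5 = 20 points after histochrome. The reduction is (40 − 20)/40, or 50%. Dividing the 20-point drop by 45 gives 44%, but that is the reduction in total apoptosis, including the background.

Histochrome is an antioxidant, so one question is whether leftover compound could simply consume the peroxide in the medium and leave the treated cells with a milder challenge. It is washed out first, and even the full 10 μM is a hundredfold below the 1 mM peroxide. The residue could neutralise only a negligible fraction. Any compound retained in the cells that chelates iron or intercepts radicals is part of the protection being measured, so no correction is needed.

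For the analysis, calculate the reduction separately for each isolate against its own baselines, using the same gates and the same definition of apoptosis throughout. Average any repeat wells or passages within an isolate, then give the mean and spread with n = 3. Show the raw percentages for all four groups so that readers can follow the subtraction.

The figure to report is 50%, worded as follows: "Pretreatment with 10 μM histochrome for 24 hours reduced peroxide-induced apoptosis by 50% after baseline subtraction, with total apoptosis falling from 45% to 25% after 4 hours in 1 mM peroxide, against 5% in peroxide-free controls."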